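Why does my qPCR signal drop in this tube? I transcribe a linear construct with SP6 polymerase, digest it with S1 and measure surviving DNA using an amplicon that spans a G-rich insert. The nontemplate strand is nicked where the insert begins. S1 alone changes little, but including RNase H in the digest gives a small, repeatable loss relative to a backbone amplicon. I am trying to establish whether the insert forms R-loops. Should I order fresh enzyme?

Your enzyme may be working perfectly. The expectation that RNase H protects against S1 assumes that the DNA strands reunite. At a nick, the displaced strand can peel away and pair with itself instead.

Your amplicon depends on the continuous template strand. RNA shields that strand from S1, so it still amplifies. Remove the RNA while the flap remains folded, and S1 can cut it.

To test this, compare nicked and unnicked DNA, with and without transcription, using no enzyme, each enzyme singly and both together. Keep the digestion simultaneous to catch brief gaps, and use an S1 dose that nearly spares nicked, untranscribed DNA. The extra loss should require the nick, transcription and both enzymes. Check RNA removal independently by loss of an S9.6 supershift.

Most molecules should survive, making qPCR a weak readout, and this explanation rests on limited in vitro evidence. Confirm it on a native gel. Expect a discrete upstream fragment ending at the nick and a smear whose size is the downstream arm minus the hybrid, which is roughly 100–200 nucleotides long.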